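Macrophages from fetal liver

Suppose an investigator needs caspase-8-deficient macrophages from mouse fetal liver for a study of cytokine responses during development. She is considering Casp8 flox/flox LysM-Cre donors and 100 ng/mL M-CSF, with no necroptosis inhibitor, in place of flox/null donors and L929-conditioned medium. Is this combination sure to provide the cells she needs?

No. The combination can work with mouse marrow, but results differ between laboratories, and fetal liver may behave differently. Flox/null marrow in L929 medium has failed to give deficient cells, for uncertain reasons, and neither change is a proven improvement. Blocking RIPK1 throughout, meanwhile, risks concealing cytokine effects.

She should pilot both media with Cre-positive and Cre-negative donors, measuring viable yield, deletion by PCR and immunoblot, and LDH before and after stimulation. She should proceed without rescue only if yield and deletion are good and death is modest.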